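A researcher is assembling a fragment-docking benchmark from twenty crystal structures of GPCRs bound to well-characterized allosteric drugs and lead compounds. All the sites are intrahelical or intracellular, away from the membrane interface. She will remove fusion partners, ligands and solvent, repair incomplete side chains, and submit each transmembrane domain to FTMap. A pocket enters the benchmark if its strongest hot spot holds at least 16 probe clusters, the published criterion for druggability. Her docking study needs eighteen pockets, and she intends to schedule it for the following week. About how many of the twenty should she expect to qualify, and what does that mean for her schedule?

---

It is tempting to expect nearly all twenty, since every pocket demonstrably binds a drug-like molecule. The obvious hazards look small. Ligand-bound structures should hold the pockets open, repaired side chains avoid artificial cavities, and she has excluded the lipid-facing sites that FTMap handles poorly.

But what does a count of 16 measure? FTMap uses sixteen probe types and keeps about six low-energy clusters for each, giving roughly 96 clusters to distribute over the whole protein. A qualifying hot spot must therefore capture a sixth of the total. The score depends on what else in the structure attracts probes, and the threshold was established mainly on soluble proteins.

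A GPCR transmembrane domain offers plenty of competition. Removing the ligands leaves the orthosteric cavity empty, and it can support several strong hot spots. The intracellular cavity and crevices normally covered by lipid can take more. If those sites collect 60 to 70 clusters, about 25 to 35 remain for the allosteric pocket. Split across two or three subsites, that could easily leave its strongest at 10 to 15, even with the pocket correctly located. Deep allosteric sites that are themselves the receptor's dominant cavity should do better, so I'd expect a mixed outcome.

Her schedule has little room for that. Even with an independent 80 percent chance per pocket, she would reach eighteen only about one time in five.

My rough expectation is ten to fourteen qualifiers. That range is a judgement, but I'm fairly confident she will fall short of eighteen, so she shouldn't commit to next week yet. She should map all twenty now and set the date once she has the count, allowing time to expand to about thirty or more candidates if she keeps the cutoff. A pocket that misses it should not be read as undruggable.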